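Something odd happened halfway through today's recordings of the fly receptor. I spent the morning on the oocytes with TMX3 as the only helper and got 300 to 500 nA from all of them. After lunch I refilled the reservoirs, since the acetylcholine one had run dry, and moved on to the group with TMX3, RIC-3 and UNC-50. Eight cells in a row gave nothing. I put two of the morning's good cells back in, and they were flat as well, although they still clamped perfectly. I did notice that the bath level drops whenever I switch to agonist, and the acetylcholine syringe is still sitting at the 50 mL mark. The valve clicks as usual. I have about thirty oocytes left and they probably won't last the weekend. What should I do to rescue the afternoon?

Your acetylcholine line isn't flowing, almost certainly because of an airlock from running dry. The syringe stays full, and the bath drops because suction continues with nothing coming in. The oocytes are probably fine.

Take the cell out, then work through these until it flows:

- Open the valve and push solution through gently with the plunger, or pull from the outlet with a spare syringe, tapping out bubbles as you go.
- Check for a closed stopcock, a kink, or tubing stuck shut in a pinch valve, which would still click.
- If ten minutes hasn't fixed it, move the acetylcholine to a working channel and prime that. As a last resort, pipette it into the bath, which will at least show which cells express.

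Confirm that the syringe level falls and the flow matches your buffer line, then test a good morning cell. If it's still flat with proper flow, make fresh acetylcholine in case the refill was wrong.

Once you see 300 to 500 nA again, go straight to the three-helper group, slotting in a few TMX3-only cells for a fair comparison. Retest the eight blanks if they're still healthy, and otherwise exclude them, since they never saw agonist. Get one response at the same concentration from each cell before attempting any curves, and top up the reservoirs at 10 mL.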